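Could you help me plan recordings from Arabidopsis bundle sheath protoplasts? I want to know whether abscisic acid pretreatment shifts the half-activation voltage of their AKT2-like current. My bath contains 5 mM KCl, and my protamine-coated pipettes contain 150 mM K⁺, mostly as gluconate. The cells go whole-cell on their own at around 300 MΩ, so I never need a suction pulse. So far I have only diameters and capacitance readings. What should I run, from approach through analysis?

Your most important setting is the holding command, and it should be 0 mV. When these protoplasts open ahead of a gigaseal, waiting at the customary −60 to −80 mV often brings on an inward current that keeps growing until you lose the cell.

1. Dial in 0 mV before contact, so that it is already applied at break-in.
2. Wait for the holding current to fall and flatten, which usually takes under ten minutes. An increasing inward current warns that the cell is failing.
3. Measure input resistance and access with small steps. A low current near zero does not prove that the seal is good.
4. Give one-second commands from +120 to −160 mV in 20 mV decrements. The positive ones close the channels, and the negative ones are brief enough to be tolerated.
5. End each command with a 30 ms ramp from +70 to −70 mV, then rest the cell at 0 mV for 20–30 seconds.
6. Leave leak subtraction off. Roughly 65–90% of the gated conductance can be active at your hold, so you would subtract signal.
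7. Correct the voltages for your own junction potential. With solutions like yours, a command of zero can mean about −23 mV.
8. Confirm that each ramp current is linear, take its slope against voltage, and divide by membrane area.
9. Fit each cell with G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]). Here V is the corrected step voltage, G_b is background including leak, G_max is the plateau and z is the gating charge. Compare the half-activation voltage, V½, between treatments.
10. Read the reversal potential where the ramp currents cross. A value near −30 mV suggests that other ions contribute. Raising bath K⁺ should move it positively, though perhaps by far less than Nernst predicts.

The holding advice is one lab's working experience, with no known voltage threshold. If you want a more negative hold, first compare drift and survival on spare cells.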